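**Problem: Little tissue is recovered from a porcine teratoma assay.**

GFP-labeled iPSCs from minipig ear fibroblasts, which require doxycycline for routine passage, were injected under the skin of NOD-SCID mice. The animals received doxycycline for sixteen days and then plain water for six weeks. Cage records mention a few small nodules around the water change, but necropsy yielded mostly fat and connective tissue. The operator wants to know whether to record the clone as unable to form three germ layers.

**Likely cause:** Induction may have ended too early, with harvest far too late. Cells that need the transgenes in culture can go on needing them in an established tumor. Without doxycycline, a graft can lose half its diameter in about a week. Volume scales with diameter cubed, so only about an eighth of the tissue remains. Record this run as inconclusive.

**Remedy:** Repeat the assay, paying most attention to steps 3 and 5.

1. Maintain the culture in 2 µg/mL doxycycline until collection. Inject 1.5 million cells subcutaneously, without matrix, into at least six NOD-SCID mice per group, since only about half may develop tumors.
2. Start 2 mg/mL doxycycline in the drinking water at injection. Follow a group without the drug for the same total time.
3. Continue induction until the individual tumor approaches 10 mm, observing humane limits. Allow two to four weeks for it to appear and roughly seven to reach size. The measurement decides when to stop.
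4. Change to plain water and use calipers every day.
5. Harvest after seven days, or earlier if the diameter halves or declines to 5 mm. Markers of all three layers can be detectable after a week. Do not wait for the mass to recover.
6. Examine histology and stain for βIII-tubulin (ectoderm), smooth muscle actin (mesoderm) and SOX17 (endoderm), because morphology can miss a layer. Count only signal that overlaps GFP, to exclude mouse tissue.

**Limits:** Success demonstrates three-lineage differentiation following transgene-supported growth, without establishing full reprogramming. Some lines form no tumors even under induction. Support for this schedule is thin, and it is unknown whether differentiation requires withdrawal at all. For more mature tissue, pilot longer withdrawal in extra animals and choose the harvest day from their regression curves. Use the ordinary assay for lines that self-renew without transgenes.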